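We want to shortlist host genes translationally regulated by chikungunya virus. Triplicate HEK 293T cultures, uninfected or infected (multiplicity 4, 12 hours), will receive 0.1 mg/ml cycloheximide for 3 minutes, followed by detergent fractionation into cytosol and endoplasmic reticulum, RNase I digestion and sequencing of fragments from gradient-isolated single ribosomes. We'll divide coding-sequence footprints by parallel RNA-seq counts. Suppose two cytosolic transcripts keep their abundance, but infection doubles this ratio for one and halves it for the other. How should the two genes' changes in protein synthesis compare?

Footprints per transcript measure ribosome density, and protein output is proportional to density multiplied by elongation speed and transcript abundance. Abundance is fixed here, so the issue is what else differs between infected and uninfected cells, and whether it affects the two genes equally.

Infection can slow elongation, and stalled ribosomes leave footprints while making little protein. A general slowdown, however, multiplies both genes' output by the same factor and cancels when their changes are compared. Erasing the observed contrast would require one transcript's elongation to slow fourfold relative to the other's, or a new stall to supply about three quarters of its footprints. Codon effects averaged over a whole coding sequence are unlikely to be that large, and such a dominant stall should appear as a conspicuous pile-up. Brief cycloheximide treatment can also distort local density, but excluding the first and last codons removes much of that effect.

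Normalisation is the other concern. Host shutoff and abundant viral reads can shift the scale of every host ratio, so an apparent doubling need not be an absolute increase. This factor is also shared by two transcripts measured in the same cytosolic libraries, and it cancels between them.

The first gene's fold change in protein synthesis should therefore be about four times the second's, since 2 divided by 0.5 is 4. Both belong on the shortlist, with the first relatively favoured and the second relatively repressed. Whether their absolute outputs double and halve depends on the global change in translation, which this comparison does not need to establish.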